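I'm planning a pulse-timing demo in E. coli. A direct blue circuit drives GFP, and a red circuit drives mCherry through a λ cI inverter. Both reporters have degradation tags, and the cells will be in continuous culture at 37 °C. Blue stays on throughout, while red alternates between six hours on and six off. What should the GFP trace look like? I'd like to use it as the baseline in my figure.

Best answer: You're cycling something that you aren't plotting. Inverting gates accumulate repressor during their off periods, so their effects on other genes can be strongest when they look quietest.

For you, cI builds up whenever red is off. If GFP sags then, using it as a baseline will make your mCherry swings look too small.

My tentative bet is that GFP rises and falls with mCherry, whereas competition between reporters would make them alternate. A cI inverter can pull down a circuit with no designed cI target while its own output is off. The mechanism is unknown, the evidence is thin, and you'll have to measure both size and lag.

Sketch expected cI under your light schedule, then hold cultures at steady red-on and red-off with the same blue. Compare background-corrected GFP per OD, and do the same with the red sensor minus its inverter. If the red-off dip vanishes there, the inverter is implicated. Only use GFP as your baseline in a version where it stays flat.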